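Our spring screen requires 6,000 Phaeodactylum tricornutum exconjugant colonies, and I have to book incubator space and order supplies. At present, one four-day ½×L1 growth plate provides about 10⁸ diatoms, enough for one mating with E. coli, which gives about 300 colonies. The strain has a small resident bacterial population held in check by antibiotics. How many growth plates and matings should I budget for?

Simple scaling gives twenty of each, which probably overbooks both. With target T, colonies per mating c, and matings supplied per growth plate h, you need T/c matings and T/(ch) plates.

Growing the diatoms for those four days on ½×L1 agar plus 5% LB roughly doubles both c and h, even with a small bacterial population present. Thus c becomes about 600 and h about 2, giving ten matings from five growth plates.

These factors are provisional. Before booking, pilot both agars, look for bacterial overgrowth, count the harvests, and mate at equal density.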